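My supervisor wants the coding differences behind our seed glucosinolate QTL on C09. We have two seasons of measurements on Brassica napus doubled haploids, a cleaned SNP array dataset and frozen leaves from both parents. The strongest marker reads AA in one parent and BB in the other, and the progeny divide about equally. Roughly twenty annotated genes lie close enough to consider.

Before hunting for substitutions, I should confirm that both parents own these genes. Even a perfectly segregating BB call might be signal from the A homoeologue where C has been lost.

Cleaning would have hidden the clue, so I will retrieve the rejected markers and check for a contiguous block failing in one parent and the same half of the progeny. I will also sequence a product amplified from both subgenomes in each parent. If the distinguishing positions show double peaks, both copies are there. If only A appears, I will investigate loss first.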